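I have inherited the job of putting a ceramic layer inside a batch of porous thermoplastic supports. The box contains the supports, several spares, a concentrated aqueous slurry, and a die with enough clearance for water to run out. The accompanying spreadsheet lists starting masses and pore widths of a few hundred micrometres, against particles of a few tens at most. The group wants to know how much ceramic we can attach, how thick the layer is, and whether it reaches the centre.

Those numbers will come from two events: pressing carries particles into the pores, and heating embeds them. Heat can only fix what has arrived, so the stroke needs most of my attention.

My habit would be to press at 1–5 mm/min. In a die that drains, that probably gives the slurry time to lose water and become too viscous to enter. I could see water emerging, hit my load, and still get hardly any coating, however wide the pores.

First, I will crush a spare and pick a peak force below yield, recording nominal pressure as force divided by bore area.

Second, I will add slurry, about 1 mL for a piece 10 mm wide and 7 mm tall, and press in displacement control at 100–200 mm/min until I reach that force, then stop. Partial dewatering is enough. If a spare shows overshoot, I will reduce the trigger value and keep the pace.

Third, I will leave the surrounding powder to brace the struts and heat just above the melting peak found by calorimetry. For PLA melting at 150 °C, that means 155 °C for 45 minutes. Longer heating narrows the pores further.

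Fourth, I will cool the pieces, give them 30 minutes of sonication in water, and dry them.

Finally, I will calculate coating fraction as (final mass − starting mass)/final mass, and thickness as (starting pore width − final pore width)/2. I will section one support to see the centre and threshold electron micrographs for coverage. Rough guides for calcium carbonate on PLA are 6–8% by mass, 10–30 µm and 60% coverage. If mine is sparse, I will look at speed before touching force or slurry.

The drainage explanation is a hypothesis, and the speed range may shift with my materials. Before committing the batch, I will run spares at several speeds, holding force and heating constant, and settle on the plateau in mass gain.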